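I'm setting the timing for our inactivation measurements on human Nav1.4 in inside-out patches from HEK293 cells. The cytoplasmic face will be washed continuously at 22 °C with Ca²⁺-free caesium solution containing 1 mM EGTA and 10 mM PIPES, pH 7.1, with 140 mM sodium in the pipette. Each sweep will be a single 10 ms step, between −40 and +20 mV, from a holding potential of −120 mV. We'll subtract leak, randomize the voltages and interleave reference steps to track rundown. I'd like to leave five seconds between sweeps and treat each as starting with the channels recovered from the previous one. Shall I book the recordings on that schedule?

A 10 ms step to between −40 and +20 mV will put many of the channels into fast inactivation, nearly all of them at the positive end. At −120 mV and 22 °C, Nav1.4 leaves that state with a time constant of a few milliseconds. Five seconds is therefore around a thousand time constants, and even tenfold slower recovery would leave nothing measurable.

That familiar recovery rate mostly describes channels in whole cells, so I have to consider what excision changes. Sodium channel gating often drifts toward negative voltages in patches, which would make −120 mV a less effective recovery potential. A shift of 10 or 20 mV could slow recovery severalfold, but that hardly touches the margin. A large shift might also leave some channels inactivated at rest. That would be the equilibrium at the holding potential, however, and waiting longer would not remove it.

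Slow inactivation is the process whose recovery can take seconds. Appreciable entry generally needs depolarizations of hundreds of milliseconds or more, or rapid trains. Here there is one short pulse per sweep, and the membrane spends 99.8% of its time strongly hyperpolarized, so I see little opportunity for accumulation. Low external sodium can favour slow inactivation, but the pipette contains 140 mM.

The other way to carry a memory between sweeps would be a blocker that enters during the pulse and leaves slowly. Caesium, EGTA and PIPES give me no reason to expect that, and continuous washing removes soluble cell contents. The absence of calcium also keeps calcium-dependent modulation from varying with pulse history. Gradual loss of current remains possible, but the interleaved references will track it, and randomizing the voltages keeps it from masquerading as voltage dependence.

The conditions that make a short interval adequate all hold in this preparation, and a longer one would only spend more of each patch's limited life. Book the recordings with five seconds between sweeps, and treat each sweep as starting recovered from the last.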